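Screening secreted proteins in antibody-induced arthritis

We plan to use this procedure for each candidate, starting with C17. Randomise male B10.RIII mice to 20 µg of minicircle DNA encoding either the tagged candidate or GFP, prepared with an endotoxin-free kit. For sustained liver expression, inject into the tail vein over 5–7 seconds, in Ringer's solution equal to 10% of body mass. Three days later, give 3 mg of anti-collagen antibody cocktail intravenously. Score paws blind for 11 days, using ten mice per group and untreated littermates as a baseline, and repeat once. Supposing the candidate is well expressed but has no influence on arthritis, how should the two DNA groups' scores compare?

The DNA travels first to the liver, where the rapid, large injection forces some into hepatocytes and the rest is largely degraded. This causes transient liver injury and an innate response, which could influence arthritis. However, both groups receive the same volume and DNA mass, the minicircles lack bacterial backbone, and endotoxin is minimised. Most injury subsides within three days, and what remains is shared.

The products then take different routes. The candidate enters the blood and, by assumption, does nothing to the disease. GFP stays mainly in the cytoplasm, where it can be processed and presented as a foreign antigen. A response against those hepatocytes could release cytokines and shift the control scores. To mislead, it would have to change inflammation in distant paws by an appreciable fraction. That is unlikely, because liver expression tends to favour tolerance, any T-cell response would be mostly local, and the arthritis starts before such a response is well developed.

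The cocktail, meanwhile, passes from blood to cartilage, binds collagen and recruits complement and Fc-receptor-bearing cells, producing the swelling that is scored. GFP offers no evident route to divert 3 mg of antibody or deplete these effectors.

The two DNA groups should therefore develop arthritis with similar onset, peak and overall scores, differing only by ordinary variation, while untreated littermates stay near zero. GFP is a reasonable control, and a substantial, repeated reduction with C17 would point to activity of the candidate.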